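A molecule whose handle is hidden can be mistaken for a molecule that is missing. Some proteins with a histidine purification tag are abundant in bacterial extract yet slip past the nickel resin that should grip them. The tag may be concealed, although this is unproven, and mild detergent improves capture.

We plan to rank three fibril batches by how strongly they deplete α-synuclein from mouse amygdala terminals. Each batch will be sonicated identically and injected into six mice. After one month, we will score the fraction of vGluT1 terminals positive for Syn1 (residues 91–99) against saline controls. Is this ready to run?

The ranking relies on a single handle in samples that may aggregate differently, so the sample with most concealment will look poorest in protein. Syn1 corresponds to the resin, and its epitope, next to the fibril core, to the tag. A batch that hides more epitope could wrongly rank as the strongest depleter. Detergent is no established fix in sections, so amend the plan to confirm depletion at a distant epitope.

1. Cut adjacent series from every mouse, and stain one with Syn1 and one with a C-terminal antibody (130–140).
2. Outline terminals on vGluT1 alone, and hold each antibody's negative-control threshold constant.
3. Rank batches by intensity loss with each antibody, averaging within animals. Positive fractions can disagree sharply, so keep them secondary.
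4. Accept depletion seen with both, and flag additional Syn1 loss as possible masking.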